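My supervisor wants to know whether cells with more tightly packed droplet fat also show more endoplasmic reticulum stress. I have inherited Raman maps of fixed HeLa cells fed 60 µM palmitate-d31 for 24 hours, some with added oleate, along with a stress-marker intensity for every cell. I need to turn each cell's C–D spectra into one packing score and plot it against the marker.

Most people would score the droplets against palmitic acid-d31 blended with oleic acid. Yet palmitate-loaded droplets can give an ordered band that adjusting this blend fails to match, probably because the acids mix incompletely. Liquid, oleic-rich blends are too disordered. I would misjudge the very cells that anchor my correlation.

Instead, I will dry phospholipid standards with DOPC/DPPC-d62 ratios, x, of 0–8 in half steps. They reach across almost all cellular band shapes, and my palmitate-only droplets should resemble nearly pure DPPC-d62. The evidence is mainly spectral overlays, so I will confirm that the spots are uniform and match both treatments.

From normalized, slope-corrected spectra over 2000–2300 cm⁻¹, I will build a smooth reference y(x), then fit each droplet as scaled y(x) plus measured background and a linear baseline. Each cell's median x will be its score, with lower values meaning greater order. Droplets peaking below pure DPPC-d62 will be flagged as out of range, and I will not trust a correlation driven by differences among high scores.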